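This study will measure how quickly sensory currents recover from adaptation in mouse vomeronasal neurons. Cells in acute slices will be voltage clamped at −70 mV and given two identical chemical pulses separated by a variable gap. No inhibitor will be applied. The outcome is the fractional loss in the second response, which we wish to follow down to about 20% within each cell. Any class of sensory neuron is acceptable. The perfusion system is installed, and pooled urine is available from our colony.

Both pulses will contain 10 nM 17β-estradiol 3,17-disulfate (E1050). Urine at 1:100 recruits more neurons but evokes only a few picoamperes, leaving a 20% loss within the noise. Responders to E1050 can give around 500 pA, making the same loss about 100 pA.

We will screen the apical layer, allowing for anywhere from about one responder in ten cells to fewer than one in a hundred. Evidence for the large amplitude is thin and comes from mice lacking one or both copies of the type 3 InsP3 receptor gene, so we will first confirm it with our animals and internal solution.

Pulses will initially last 5 s. Widely spaced single pulses will establish full recovery time, rundown and the coefficient of variation (CV). At each gap, we will calculate 1 − I(second)/I(first), subtracting any residual current from the first response. We will collect n pairs per gap so that CV × √(2/n) stays below about 0.07. Conclusions will apply to steroid-responsive apical neurons only.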